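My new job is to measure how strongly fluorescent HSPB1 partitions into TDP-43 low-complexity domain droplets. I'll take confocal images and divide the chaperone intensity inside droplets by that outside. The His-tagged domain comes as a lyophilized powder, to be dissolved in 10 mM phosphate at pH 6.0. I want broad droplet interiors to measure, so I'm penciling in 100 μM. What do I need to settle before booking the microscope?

A rushed measurement could understate the enrichment. At 100 μM, this preparation gives nonfusing droplets less than a micrometer wide. Blur would mix their signal with the surrounding solution and pull my ratio toward one. Doubling the protein wouldn't rescue it, since 200 μM is less turbid and still shows no clear fusion. The droplets I want, a few micrometers wide and able to merge, form at 40 μM.

So my order of work is this.

1. I'll make the domain at 40 μM and look at it after 5 min at 25 °C, judging it by diameter and fusion. This choice matters most.
2. I'll repeat that with a trace of labeled HSPB1, because the chaperone could itself alter the droplets. If the sample is clear or full of specks, I'll inspect a more dilute one before using more powder.
3. At a fixed sample age, I'll image through droplet centers without saturating the detector.
4. I'll measure interiors away from the rims, along with nearby solution, subtract the corresponding backgrounds from a sample without labeled chaperone, and take the ratio.

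What if someone later needs 100 μM? Adding yeast RNA to 20 ng/μL gets droplets fusing in minutes. It buys no extra time before aggregation, though, and my number would then describe partitioning into a protein–RNA phase.

To stay free of RNA, I would put a microelectrode in both the concentrated sample and a fusing 40 μM one. Given a pH difference, I'd remake the concentrated sample to match and compare them at the same age. That may or may not restore fusion. If it did, I'd keep the concentration with the pH controlled. If droplets still didn't merge at equal pH, I'd halve the concentration stepwise in fresh samples and pick the one that fused best.

Nothing in the present job requires 100 μM, so I'm booking the session for 40 μM.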